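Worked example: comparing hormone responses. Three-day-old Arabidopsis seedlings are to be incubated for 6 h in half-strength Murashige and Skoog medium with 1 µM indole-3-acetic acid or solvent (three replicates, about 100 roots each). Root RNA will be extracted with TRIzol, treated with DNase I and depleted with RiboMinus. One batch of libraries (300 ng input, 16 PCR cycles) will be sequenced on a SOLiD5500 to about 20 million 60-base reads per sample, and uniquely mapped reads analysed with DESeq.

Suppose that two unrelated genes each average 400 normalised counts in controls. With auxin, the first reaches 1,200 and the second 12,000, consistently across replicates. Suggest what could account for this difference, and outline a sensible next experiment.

The genes are induced 3-fold and 30-fold. Could library or mapping bias create that gap? Each gene is compared with itself in one library batch, so length, GC and mapping effects largely cancel. Both start at a well-measured 400 counts and the replicates agree, so residual bias is far too small to explain a tenfold difference.

The second gene really does respond more strongly, perhaps through more effective auxin response elements, induction in more root cells or transcript stabilisation. A sensible next experiment is to fuse each promoter to the same reporter, with its auxin response elements intact or mutated, and compare induction in roots. A gap reproduced only by intact promoters would implicate those elements.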